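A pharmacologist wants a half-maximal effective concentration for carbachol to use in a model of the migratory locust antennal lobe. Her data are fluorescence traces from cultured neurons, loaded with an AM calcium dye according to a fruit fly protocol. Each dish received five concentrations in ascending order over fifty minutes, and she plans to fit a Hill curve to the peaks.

Write background-subtracted fluorescence as F = Cg + S, where C is cytosolic dye, g its calcium-dependent brightness and S the fluorescence of trapped dye. A response is then ΔF = CΔg. Cultured locust neurons rapidly sequester and extrude several common AM dyes, lowering C. Later, higher doses would therefore read too low, distorting the fit, and subtracting drift cannot restore C. She should record with Cal-520 AM and raise calcium independently of receptors using 5 µM calcimycin, early and late in separate dishes. Strong, similar responses indicate that C holds up well enough for fitting.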